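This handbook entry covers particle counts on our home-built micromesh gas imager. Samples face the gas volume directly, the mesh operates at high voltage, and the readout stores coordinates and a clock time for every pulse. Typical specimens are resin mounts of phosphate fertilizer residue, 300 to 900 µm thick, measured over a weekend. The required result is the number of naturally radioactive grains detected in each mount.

1. Record the thickness, polish below 100 µm if possible, and blow away dust. In thicker mounts, surface air pockets can create weak hotspots. This thickness guide rests on limited evidence from another instrument, so check it here with thick and thin resin blanks.

2. Acquire for at least a day and retain the beginning. Once a pocket's signal has settled, it can look like a grain's.

3. For each spot, however bright, distribute its pulses among about 25 equal time windows and plot the fraction in each. This is the essential check. Pockets pass a repositioning test because they belong to the mount, and spectra and intensity thresholds cannot reliably remove them.

4. Classify the plots. Long-lived decay gives a level line. A ramp lasting roughly 4–10 hours and ending in a plateau points to a pocket. A falling line points to dust or electronics, unless it follows the exponential decay of a plausible short-lived nuclide. Erratic lines also suggest artifacts.

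5. Evaluate χ² = Σ(n − m)²/m, because weak sources fluctuate by chance. Here n is a window's raw count and m is the average. Combine windows until m is above five, then consult the chi-square distribution with degrees of freedom equal to the number of windows minus one. Leave flat, low-count spots unresolved, since noise can conceal a trend.

6. Align the image with an electron micrograph. A ramp located over a bubble or polishing pit is strong evidence against a grain. Thin and rerun doubtful mounts, bearing in mind that real grains can vanish during polishing too.

7. Check steady spots by elemental mapping to establish their composition. An absent match does not disqualify one, since mapping may be less sensitive.

8. Enter steady, probably artificial, and unresolved spots separately. Describe the count as incomplete, because uranium alphas emerge only from about the outermost 20 µm.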